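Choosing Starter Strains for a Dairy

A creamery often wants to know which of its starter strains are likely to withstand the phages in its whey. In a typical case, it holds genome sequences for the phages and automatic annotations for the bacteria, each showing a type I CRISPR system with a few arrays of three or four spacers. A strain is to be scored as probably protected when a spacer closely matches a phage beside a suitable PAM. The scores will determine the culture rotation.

Both scoring criteria depend on where each spacer ends. When arrays are short, a program may count some repeat bases as spacer. Four such bases add roughly three mismatches, and at the 5′ end they cause the PAM to be sought four bases too far upstream. A protected strain can thus be scored as susceptible.

Before scoring, orient the arrays using a characterized repeat, and pool each strain's distinct spacers by repeat family. Tabulate the commonest base's frequency at each position, working inward from both ends. Where several successive terminal positions barely vary, restore that stretch to the repeat, stopping where diversity resumes. One conserved position is insufficient. Verify that the restored internal repeats agree. The error's frequency is not established, so trim only on this evidence.

Now search the phages, count mismatches across whole spacers, and extract ten-base flanks from the spacer-matching strand. Infer the 5′ PAM from nonredundant targets of several spacers, and score each strain against it. Confirm the PAM by an interference assay, and protection by phage challenge, before fixing the rotation.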